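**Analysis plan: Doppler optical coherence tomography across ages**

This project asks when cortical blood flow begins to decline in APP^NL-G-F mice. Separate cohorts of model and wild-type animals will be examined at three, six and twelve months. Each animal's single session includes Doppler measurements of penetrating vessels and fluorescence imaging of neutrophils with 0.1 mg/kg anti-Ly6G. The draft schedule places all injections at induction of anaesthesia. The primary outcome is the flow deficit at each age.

Ordinarily we would inject everyone at induction and compare genotypes, but that could make the decline look smaller or later than it is. Even non-depleting anti-Ly6G can lift flow in amyloid mice, probably by reducing neutrophil sticking, while wild-types have almost no stalls to lose. Adding animals would only tighten the interval around a biased value.

We will therefore amend the schedule so that Doppler acquisition precedes any antibody. At each age, the primary estimate will be one minus the ratio of model to wild-type mean baseline flow, with mice as the replicates. Fluorescence imaging will come last and serve to identify cells, since stall numbers and durations may by then be reduced.

Because the effect rests on sparse evidence and varies between labs, we will also check it here. Within each age and genotype, mice will be randomised to antibody or vehicle, and the same vessels will be remeasured throughout the imaging period. Vehicle animals will be labelled afterwards. We will test the genotype-by-treatment interaction on change from baseline and report it separately.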